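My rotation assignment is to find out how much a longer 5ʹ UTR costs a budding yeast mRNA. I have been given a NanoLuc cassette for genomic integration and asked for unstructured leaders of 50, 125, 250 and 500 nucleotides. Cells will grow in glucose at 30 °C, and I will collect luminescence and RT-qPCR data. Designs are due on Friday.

Most people would ask a folding program for one open 500-mer and take nested pieces. But what does the program sacrifice to avoid pairs? It skews the bases, potentially scattering cytosine-rich repressors of initiation throughout. Expected copies equal roughly length times the product of the motif's base frequencies, so at equal composition my 500 would carry ten times as many as my 50. A modest length penalty could look severe.

I therefore need those motifs, and upstream start codons, barred from the first round of mutation onward, including at seams. Prohibiting adjacent cytosines would remove the implicated motifs, though that substitute for a list remains untested. I also need to preserve the first 45 bases and the start context, growing only the interior, so recruitment stays comparable.

After that I can select for diverse, unpaired sequence within the full NanoLuc message, recheck all four lengths and log adenine-rich runs. I will add a second 250 and a hairpin far from the cap, and verify where transcripts begin.

My loose expectation is twofold less light per mRNA. Anything far beyond that gets a same-length redesign before I believe it.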